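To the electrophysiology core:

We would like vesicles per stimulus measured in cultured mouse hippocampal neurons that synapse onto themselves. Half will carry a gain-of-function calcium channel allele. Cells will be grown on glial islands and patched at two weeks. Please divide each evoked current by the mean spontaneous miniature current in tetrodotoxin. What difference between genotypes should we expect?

Thanks for the request. The calculation trusts every spontaneous event to be a lone vesicle, in cells altered to release more readily. When things bunch below a method's resolution, each seems larger and the total number smaller. Purified gene delivery vectors, for instance, cluster in buffer, and light scattering reports the clusters as oversized particles.

If your mutant releases vesicles in bunches, the divisor will rise, and a true increase in release could look small or absent. That is only a suspicion for your cultures. However, at fly synapses with overactive channels, minis stay inflated, probably by multivesicular release, even after tetrodotoxin or calcium removal stops the giant events.

We suggest a calibration before the tetrodotoxin goes in. We would lower calcium for each genotype until about 80% of action potentials evoke nothing, collect roughly 100 successes, and find the first amplitude peak above the failures. If the minis agree with it, your calculation stands. If they are larger, we would divide by the peak.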